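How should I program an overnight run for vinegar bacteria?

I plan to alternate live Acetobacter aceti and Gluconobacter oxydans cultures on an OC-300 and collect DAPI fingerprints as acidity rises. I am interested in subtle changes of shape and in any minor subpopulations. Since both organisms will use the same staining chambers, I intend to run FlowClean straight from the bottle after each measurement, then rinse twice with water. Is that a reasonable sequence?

What stands out is that undiluted cleaner goes through the chambers where your next sample is stained. On your sampler, that slightly changes live Kocuria rhizophila fingerprints even after two rinses, and so does 10%. For some species, undiluted cleaner also leaves as many cells behind as water does. A 1% solution cleans comparably to 10% and leaves the fingerprint alone.

Mix 10 mL FlowClean with 990 mL ultrapure water. Send it through every port, chamber and syringe after each measurement, then rinse that path twice with ultrapure water.

Your organisms need not respond like Kocuria, so split a culture of each. Measure a water blank for background, then alternate a few samples and blanks using water, 1% and your proposed neat wash. Subtract background from each blank's concentration and divide by the preceding sample's concentration. Compare fingerprints against the water-only set.

Expect something like 1–4% carryover, enough for one species to pose as a minor subpopulation of the other. Program 1% for the night if it preserves both fingerprints and cleans nearly as well as your best wash.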